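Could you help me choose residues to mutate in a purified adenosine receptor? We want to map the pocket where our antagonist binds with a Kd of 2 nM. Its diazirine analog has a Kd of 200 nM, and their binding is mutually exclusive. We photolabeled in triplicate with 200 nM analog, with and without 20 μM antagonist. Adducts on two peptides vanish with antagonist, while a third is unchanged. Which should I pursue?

Pursue the two protected peptides, and leave the third out. Real sites can stay labeled when a weak parent cannot displace a tighter probe, or when both fit in one pocket. Your antagonist binds 100 times more tightly than the probe and excludes it. The expected fraction of labeling left is (1 + P/Kp)/(1 + P/Kp + L/KL), with free probe (P) and antagonist (L) each divided by its Kd. That gives 2/10,002, essentially zero, so the unchanged adduct does not report this pocket. Dock the antagonist near the protected residues and mutate its contacts.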